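Reading quickly, I would have decided that the sorting factor AP-1 does nothing for export from the Golgi, since cargo leaves on time without it. But the cargo escapes through microtubule-dependent tubules, and the delay appears once microtubules are disrupted.

I also read about bacteria engineered to insert phosphoserine into proteins. Without the termination factor RF1, they can fill the position with ordinary amino acids, keeping yield high while phosphate content falls. Both totals include an unnoticed second source.

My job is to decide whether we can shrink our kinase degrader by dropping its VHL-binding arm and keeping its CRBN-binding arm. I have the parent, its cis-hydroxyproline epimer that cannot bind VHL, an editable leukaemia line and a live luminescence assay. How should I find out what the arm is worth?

I would again be judging one route from a total that another can maintain. CRBN is my escape tubule, so the handy epimer comparison could persuade me to discard a useful arm.

My reading couldn't tell me the other hazard: an epimer can degrade as well as its parent, or better, despite substantial VHL involvement, probably through higher intracellular exposure. I don't know whether ours does.

I'll therefore keep the molecule fixed, measuring the parent's potency and rate in matched wild-type and VHL-knockout cells. Before trusting the epimer, I'll compare both compounds' CRBN engagement in live and lysed cells. An epimer advantage confined to live cells would point to exposure.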